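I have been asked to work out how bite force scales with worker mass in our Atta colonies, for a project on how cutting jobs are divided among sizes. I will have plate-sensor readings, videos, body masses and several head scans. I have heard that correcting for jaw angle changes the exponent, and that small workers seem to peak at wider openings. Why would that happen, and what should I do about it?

The first part follows from the measurement. For one leaf-cutter species, if not more, large workers bite the plates at narrower angles on average, and force depends on angle. If a bite delivers a fraction f of peak force, my corrected value is F/f. The new exponent is thus the old one minus the slope of log f on log mass. Assigning big ants smaller fractions raises it, and assigning them larger fractions lowers it. With size-specific optima, the rise in that species is roughly 0.05.

Whether small workers truly peak wider is still open. Their fitted peaks are wider, but they might instead have higher muscle stress, fuller activation or a broader force-length curve. If only the optimum is free to vary, it can absorb any of those. A fitted peak can even land below the narrowest gape I can measure.

So here is my procedure.

1. I will read angles from the videos and standardise forces for sensor misalignment, sensor leverage and bite position.
2. I will build each size class around a scanned ant, with at least eight workers within about 25% of its mass, and use its anatomy to get fibre length L from angle.
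3. I will model stress as σmax·exp[−β(1−L/Lopt)²], fixing σmax at 1.16 MPa and β at 5.34, and fit each class's angle where L reaches its optimum, Lopt. Those constants come from just the largest workers of one species.
4. I will refit with a shared optimum, then with a shared optimum and size-dependent σmax or β.
5. For each version, I will divide forces by f, the exponential factor, refit against mass, and calculate errors on bites I have set aside. Tidier scatter or a vanished angle trend won't convince me, since a shared curve might deliver those too.

If the exponents match, or one version predicts distinctly better and peaks inside my sampled angles, I will quote the simplest version that predicts best. If not, I will hand over the range and book rig time to measure small and large workers on either side of the peak.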